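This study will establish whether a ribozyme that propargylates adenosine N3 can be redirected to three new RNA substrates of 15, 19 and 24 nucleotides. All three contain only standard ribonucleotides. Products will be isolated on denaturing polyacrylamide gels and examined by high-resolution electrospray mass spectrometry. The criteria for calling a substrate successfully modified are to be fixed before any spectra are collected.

The primary criterion will be a gain of 28.03 Da in purified RNA relative to its unmodified control. Requiring +38.02 Da would reject successful reactions, because the adduct hydrolyses and deformylates to an aminoimidazole during gel purification. The intermediate formamide, at +56.03 Da, is not expected to remain.

We will also measure an aliquot taken directly after each reaction. A change from +38 to +28 Da on purification will support the assignment. Because the pathway is inferred and its timing is unresolved, every spectrum will be searched for all three species. Any methyl or allyl follow-up will be scored as a possible mixture, since those adducts convert only partially.

Each product must also give a gel shift after copper-catalysed reaction with biotin azide, as the deformylated form retains its alkyne.

Ambiguous samples will undergo nucleoside digestion and positive-mode LC-MS, with extraction of m/z 296.13 (deformylated), 324.13 (formamide) and 306.12 (intact). Persistent 306.12 will be compared with N1, N6 and 2′-O standards by retention time. A missing peak at 260 nm will not count as failure, given the product's apparently weak absorbance and possible overlap with guanosine.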